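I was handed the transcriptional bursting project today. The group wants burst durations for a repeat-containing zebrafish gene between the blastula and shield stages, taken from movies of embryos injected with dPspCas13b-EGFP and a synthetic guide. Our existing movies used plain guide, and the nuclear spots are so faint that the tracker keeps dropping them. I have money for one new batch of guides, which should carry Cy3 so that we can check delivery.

A dropped spot will look like a burst ending, so labeling comes first. My Cas9 habit is to modify both ends, but Cas13 must recognize its direct repeat, and Cy3 there can eliminate labeling. PspCas13b has its free spacer at the 5′ end, opposite to RfxCas13d. I will therefore order 5′-Cy3-spacer-repeat-3′-OH and state that the repeat stays native. That dye alone should improve contrast. The evidence about the repeat end is narrow, and my target is untested, so I will compare EGFP spots against plain and non-targeting guides before timing any bursts.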